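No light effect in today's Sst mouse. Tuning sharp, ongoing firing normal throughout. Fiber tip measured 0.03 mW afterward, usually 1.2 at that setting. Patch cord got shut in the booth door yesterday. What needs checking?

Check the patch cord first, because the door almost certainly cracked the fiber. At 0.03 mW you had 2.5% of your usual power, which is enough to explain the missing effect, and the sharp tuning and normal firing suggest the cortex is healthy.

1. Swap in a spare cord with the same core size and NA, and measure at the same setting, with the meter on the right wavelength. If you get about 1.2 mW, you have your answer. Discard the old cord, even if flexing brings the light back.
2. If you have no spare, measure upstream of the cord. Normal output there puts the loss downstream. At low power, a glowing spot at the pinch confirms a break, though an opaque jacket can hide it. Don't look into the fiber.
3. If a good cord also reads low, clean and reseat the connectors, then measure after each junction, including any rotary joint, mating sleeve or separate fiber tip. If the source itself is low, check the command voltage, shutter and coupler alignment.
4. Once power is back, run the real protocol into the meter while gently moving the cord, to confirm that triggering works and output is steady. Use a long pulse for the absolute reading, since a slow meter underreads short ones. Recalibrate for the new cord, and turn the source back down if you raised it while testing.

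Log today as failed light delivery, and flag anything else recorded since the door incident. The light-off trials should still be usable for tuning. The session tells you nothing about opsin expression, so record from this mouse again if the prep allows. Only if there is still no effect at a verified 1.2 mW would I look at fiber placement and then histology.

From now on, measure tip power before each session, route the cord through a cable port clear of the door, and keep a spare by the rig.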